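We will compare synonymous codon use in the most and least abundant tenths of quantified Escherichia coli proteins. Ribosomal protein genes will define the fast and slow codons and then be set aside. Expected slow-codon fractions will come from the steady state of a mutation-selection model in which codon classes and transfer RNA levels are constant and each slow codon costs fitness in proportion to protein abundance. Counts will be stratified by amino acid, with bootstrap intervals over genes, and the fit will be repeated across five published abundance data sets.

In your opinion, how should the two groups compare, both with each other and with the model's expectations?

In this model, mutation and drift keep introducing slow codons, while selection removes them more effectively the more often a gene is translated. The equilibrium slow fraction therefore declines from a mutational baseline as abundance rises.

That equilibrium needs a stable target, so could transfer RNA pools and codon preferences shift as fast as the genes adapt? It is very unlikely here. Changing which codon is favoured affects thousands of sites at once, so existing usage strongly constrains the pool. E. coli and Salmonella also share essentially the same preferred codons despite extensive synonymous divergence, meaning that preferences have outlasted much of the turnover at individual sites. Holding them fixed is reasonable.

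I expect the most abundant tenth to use markedly fewer slow codons than the least abundant tenth for most amino acids, with clearly separated bootstrap intervals overall. The top group should approach ribosomal protein usage, and the bottom group should lie nearer the mutational baseline. Both should broadly match the model, with the same ordering in all five data sets and somewhat different fitted selection strengths.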